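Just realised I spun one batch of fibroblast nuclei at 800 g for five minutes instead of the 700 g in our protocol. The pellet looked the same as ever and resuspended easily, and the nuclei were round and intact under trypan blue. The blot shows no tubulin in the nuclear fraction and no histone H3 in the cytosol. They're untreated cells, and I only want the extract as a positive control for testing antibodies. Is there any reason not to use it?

No, go ahead and use it. Both 700 and 800 g are well within the usual range for pelleting nuclei, and your intact nuclei and clean markers show that the prep worked. At most, the faster spin brought down a trace more debris or mitochondria, which won't matter for testing antibodies.

Note the actual speed in your records and freeze the extract in single-use aliquots at −80 °C, so that it stays consistent between tests. Around 10 to 20 µg per lane is a good starting load for most nuclear targets, or a few micrograms for histones.

Keep the matching cytosol too, as running it alongside shows whether a new antibody's band turns up in the right compartment.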